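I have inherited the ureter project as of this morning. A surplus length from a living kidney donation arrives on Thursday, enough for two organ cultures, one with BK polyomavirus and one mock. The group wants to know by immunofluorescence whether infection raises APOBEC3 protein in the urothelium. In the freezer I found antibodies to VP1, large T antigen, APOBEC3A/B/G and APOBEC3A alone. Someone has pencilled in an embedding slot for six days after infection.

That slot would suit dividing cells, but my tissue is quiescent and I get one harvest. Could I just wait until viral proteins are abundant? No, because even day 14 tissue can be full of them with hardly any APOBEC3. I need the stage when infected cells are breaking down and being pushed out, so I will fix both pieces around day 21. Shedding should not worry me, since plenty of infected cells will remain.

I will cut several levels, look for inclusions, dissolving nuclei and departing VP1-positive cells, and co-label for APOBEC3. Most positive cells should be antigen-negative neighbours of those foci, so infected, neighbouring and distant cells each get their own comparison with mock. I will run both APOBEC3 antibodies with a positive control. Signal from the broad one alone would only suggest APOBEC3B.

The evidence for this date is thin, and donors vary. If I see virus without extrusion or APOBEC3, the next donor goes longer, provided the mock stays healthy. If the lining is mostly destroyed, I will shorten the culture.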